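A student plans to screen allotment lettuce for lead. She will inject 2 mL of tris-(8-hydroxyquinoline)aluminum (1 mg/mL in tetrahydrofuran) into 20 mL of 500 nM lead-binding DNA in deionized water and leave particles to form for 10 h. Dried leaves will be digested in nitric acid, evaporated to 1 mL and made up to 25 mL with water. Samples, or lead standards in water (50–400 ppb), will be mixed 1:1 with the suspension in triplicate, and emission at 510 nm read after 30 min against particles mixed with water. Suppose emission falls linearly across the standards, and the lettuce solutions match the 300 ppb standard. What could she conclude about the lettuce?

A particle of this aluminium complex spends ten hours in essentially unbuffered water with a little tetrahydrofuran. Its green emission depends on the hydroxyquinoline ligands remaining bound to aluminium. When a standard or water blank arrives, its surroundings barely change apart from any lead.

The lettuce solution gives it a very different half hour. Evaporating a nitric digest to 1 mL leaves concentrated acid behind. If that residue is roughly 10–15 M, dilution to 25 mL gives 0.4–0.6 M, and mixing gives 0.2–0.3 M, a pH below 1. Even a hundredth of that acid would give a pH below 3. By comparison, 300 ppb lead is only about 0.7 µM after mixing.

On contact, the acid protonates the DNA bases and disrupts the lead-binding fold. It also protonates the ligands and strips them from aluminium, destroying the emitter as the particles dissolve. Emission will fall whether or not lead is present. The linear standards cannot reveal this because they contain no comparable acid, and matching one of them does not identify the cause of the dimming.

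She can conclude nothing about the lettuce's lead content or safety, since the apparent 300 ppb is most likely an acid artefact. A lead-free digestion blank with the same residual acid should also dim the particles strongly. She should evaporate to near dryness, bring samples and standards to the same buffered, near-neutral pH and salt content, and check recovery of lead spiked into the digest. Any positive should be confirmed by ICP-MS or atomic absorption.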